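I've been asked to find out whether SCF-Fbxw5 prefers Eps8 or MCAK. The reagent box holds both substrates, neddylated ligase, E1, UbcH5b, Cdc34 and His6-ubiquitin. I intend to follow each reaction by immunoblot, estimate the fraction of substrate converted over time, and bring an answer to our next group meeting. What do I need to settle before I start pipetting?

Most people would use the ubiquitin in the box and call the heavier ladder the winner. That could shortchange MCAK, which this ligase modifies weakly with His6-ubiquitin but much faster with untagged ubiquitin, whichever of my two E2s I pick.

Nor can I assume that the handicap cancels. Eps8 looks unimpaired after 90 minutes with UbcH5b, although such a long incubation might hide a slowdown. Whether the effect is selective or general remains unsettled.

So the main thing is to get untagged ubiquitin. I'll use it at 75 µM with 0.2 µM substrate, 170 nM E1, 1 µM UbcH5b, 0.15 µM neddylated ligase and ATP at 30°C. The MCAK recipe calls for 45 minutes, and I'll also sample both proteins earlier to catch them before they level off. Each gets a tube without ligase, and I'll probe for the substrates themselves.

The tagged stock can stay for simple questions about whether something gets modified. The preference I present will come from untagged time courses.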